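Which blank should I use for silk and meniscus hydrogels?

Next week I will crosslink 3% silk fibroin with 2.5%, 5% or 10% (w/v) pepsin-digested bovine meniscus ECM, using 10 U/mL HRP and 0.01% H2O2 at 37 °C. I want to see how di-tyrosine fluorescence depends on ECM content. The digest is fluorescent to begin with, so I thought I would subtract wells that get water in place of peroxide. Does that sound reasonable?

Subtracting a no-peroxide well, or the first reading, is the usual approach, but it assumes that the background stays put once the reaction starts. Yours will not. HRP and peroxide together make this ECM's fluorescence fall for about ten minutes before it rises slightly, and more peroxide makes it fall further. Your blank misses that, so subtraction can leave the ECM curves negative.

Add ECM-only wells at all three concentrations, plus 3% silk alone, all with both reagents. Read at 360 nm excitation and 460 nm emission every 5 minutes for three hours.

Set each ECM-only curve to zero where its dip ends, and list the drop separately. This is a working convention, with no demonstrated accuracy advantage, and it leaves out any crosslinking before that point. Silk and blends keep their first reading as zero.

Finally, check whether the components really add. A blend below the silk-plus-ECM sum by no more than the drop may just be hiding a dip. Show each measured blend alongside its own sum.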